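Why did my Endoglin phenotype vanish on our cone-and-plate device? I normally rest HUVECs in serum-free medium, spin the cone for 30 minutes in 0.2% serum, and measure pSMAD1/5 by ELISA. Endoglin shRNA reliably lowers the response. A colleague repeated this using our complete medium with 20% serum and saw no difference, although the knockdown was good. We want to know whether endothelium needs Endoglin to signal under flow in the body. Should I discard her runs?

Keep them, because her medium better suits your question. Endoglin helps capture BMP9/10, and that help matters most when little is available. Estimated as serum fraction times the undiluted concentration, BMP9 is about 1–30 pg/mL in your dishes and a hundred times higher in hers. The receptor ALK1 is half-activated near 50 pg/mL. Generating shear with a cone leaves that arithmetic unchanged.

Adopt her unstarved, 20% serum condition for the main comparison, static dishes included. Then add a 24-hour harvest beside the 30-minute one, at both low and high shear. Ramp up to high shear for the long runs and guard against evaporation. Compare shRNA with control at each setting.

The late harvest matters because Endoglin-depleted cells can end up with more pSMAD1/5 than controls. Stopping early could leave you thinking Endoglin does nothing.

Report your original result as a requirement under ligand limitation, and check that label by spiking BMP9 into the low-serum medium. Support for this picture is confined to a small amount of culture work, so claims about the body still need vessel data.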